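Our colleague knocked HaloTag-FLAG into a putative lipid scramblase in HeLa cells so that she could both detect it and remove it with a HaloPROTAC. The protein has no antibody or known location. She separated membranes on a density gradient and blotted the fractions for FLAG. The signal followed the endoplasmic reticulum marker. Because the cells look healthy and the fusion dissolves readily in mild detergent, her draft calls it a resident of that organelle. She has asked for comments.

Build a FLAG-only knock-in and base the location on that line. HaloTag adds about 33 kDa, which may hold a multipass protein near its site of synthesis. A gradient reports where the fusion has accumulated, however often it is repeated. Solubility does not establish delivery, and a little correctly delivered protein may keep cells healthy.

Reuse the guide, arms and parental stock, keeping the linker and untranslated region identical. Fractionate both lines together and compare each fraction's share of total FLAG signal against variation between clones. Inspect long exposures for a minor peak and check for changed proportions of processed bands. Co-stain both lines with organelle markers as well.

If they disagree, favor FLAG alone for now. Check it by mass spectrometry of fractions from untagged cells, especially if it also follows the endoplasmic reticulum. Evidence on how often such fusions mislead is thin, and hers may prove correct.

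Even a misplaced fusion can serve for depletion, given normal untreated behavior, efficient degradation, rescue by a Halo-free copy and agreement with an independent knockdown.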